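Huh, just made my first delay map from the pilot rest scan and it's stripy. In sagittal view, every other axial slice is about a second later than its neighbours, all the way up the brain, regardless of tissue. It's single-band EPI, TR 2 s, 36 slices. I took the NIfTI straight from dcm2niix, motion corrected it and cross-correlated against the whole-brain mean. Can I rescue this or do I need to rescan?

You can rescue it. This is almost certainly uncorrected slice timing: with interleaved acquisition, neighbouring slices are collected about half a TR apart, which is your one second. Neither dcm2niix nor motion correction removes that offset, so your map is faithfully reporting it.

To confirm, plot the median delay in each slice against SliceTiming in the JSON file from dcm2niix. You should get a roughly straight line with a slope near 1 or -1, depending on your sign convention.

Go back to the original NIfTI and correct slice timing before motion correction, which mixes slices when it resamples. AFNI's 3dTshift, SPM and fMRIPrep all do this. Use the actual times from the JSON, since a generic interleaved setting can be wrong: Siemens, for example, typically starts on the second slice when the count is even. Check units too, as the JSON uses seconds and SPM expects milliseconds. Then motion correct, smooth if you want to, and recompute both the whole-brain mean and the delays. A 2 s TR is adequate for these slow signals. Filter to about 0.01 to 0.15 Hz, and upsample or fit the correlation peak so that delays aren't rounded to whole TRs.

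If the stripes persist or get worse, suspect the wrong slice order or direction. If SliceTiming is missing, get the order from the scanner protocol. Provided the head barely moved, you can also correct the existing map in native space by adding each slice's acquisition time to its delays (with positive meaning later), then recentring on the median. Alternatively, rapidtide can do the delay fitting and account for slice times, but apply the correction only once.

Repeat the slice plot afterwards, even if the map looks clean. Interleaving also creates a gradient of about a second from the bottom of the stack to the top, which can pass for physiology and survives smoothing that hides the stripes.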